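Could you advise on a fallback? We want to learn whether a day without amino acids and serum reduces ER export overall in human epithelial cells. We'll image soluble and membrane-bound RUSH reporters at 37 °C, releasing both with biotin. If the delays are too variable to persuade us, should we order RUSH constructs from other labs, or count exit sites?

Constructs from other labs would differ in origin but work on the same principle, and tools that work alike can fail alike. Antibodies from different suppliers sometimes all highlight the wrong band on a blot, probably because they recognise overlapping regions and share a cross-reaction.

Your common element is biotin release. If starvation slows it, a bigger panel will only make you surer of an overstated export defect. Counting exit sites won't help, since their number can fall while transport recovers.

No RUSH panel can establish general slowing. After prolonged starvation, RUSH can remain late while independently released and endogenous cargoes behave normally, though whether release or sorting explains this is unresolved. Order a self-aggregating FKBP cargo, and release it with 50 µM SLF ligand in each condition's medium. Also track SNAP-tagged endogenous ERGIC-53, which needs no releasing. Run fed, 2-hour and 24-hour groups, and if only RUSH slows, describe the effect as specific to those cargoes or that assay.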